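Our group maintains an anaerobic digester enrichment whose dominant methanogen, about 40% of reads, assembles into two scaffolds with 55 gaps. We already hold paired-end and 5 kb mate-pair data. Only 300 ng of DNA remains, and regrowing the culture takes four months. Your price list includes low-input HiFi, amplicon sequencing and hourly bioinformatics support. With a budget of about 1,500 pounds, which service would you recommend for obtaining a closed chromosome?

I would choose low-input HiFi. Most of your gaps are probably repeats, which long reads span, whereas 55 amplicons would consume DNA and money without guaranteeing closure.

1. Check concentration by Qubit and size by Femto Pulse or TapeStation, looking for fragments mostly above 10 kb.
2. Request a quote for 2 to 3 Gb, ample at 40% abundance. Prefer a PCR-free library if the input allows, and reserve 50 ng.
3. Assemble with metaFlye or hifiasm-meta, checking circularity and joins against your mate pairs.
4. Spend any remainder on amplicons for unresolved junctions.

If the DNA is mostly below 5 kb, buy a few bioinformatics hours for reassembly and gap filling instead, then amplify across what remains. Either way, start regrowing the culture now as insurance.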